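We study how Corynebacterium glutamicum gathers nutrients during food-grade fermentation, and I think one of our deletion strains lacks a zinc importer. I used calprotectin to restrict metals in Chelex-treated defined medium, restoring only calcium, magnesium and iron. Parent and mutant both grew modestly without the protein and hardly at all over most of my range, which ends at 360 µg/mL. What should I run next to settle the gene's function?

Matching, low curves can arise when both strains run out of manganese, which Chelex removes and calprotectin binds. A working zinc importer then offers little benefit. Rerun the whole range with manganese at 25 µM final, still withholding zinc, and treat this as your main experiment. Your maximum dose ties up 360 ÷ 24 = 15 µM manganese, so enough should remain. A gap that opens here and closes with 25 µM zinc supports your idea. Findings elsewhere are inconsistent, so check beforehand that this supplement helps your parent strain under calprotectin.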